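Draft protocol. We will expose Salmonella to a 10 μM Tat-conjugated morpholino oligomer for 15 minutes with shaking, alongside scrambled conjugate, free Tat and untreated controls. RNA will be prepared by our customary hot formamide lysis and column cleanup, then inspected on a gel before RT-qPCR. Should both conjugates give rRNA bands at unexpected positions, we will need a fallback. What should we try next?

Comments. The draft carries an established preparation over to cells containing a new agent. Reliability does not automatically carry over with it, because the outcome depends on the sample as well as the procedure. A fault confined to treated samples then looks like toxicity, and repeating the procedure appears to confirm it.

You might thus abandon the morpholino as a nonspecific ribosome poison. A related agent, Tat-conjugated peptide nucleic acid, gives a pronounced 23S and 16S shift after hot formamide despite cleanup, yet normal bands after lysozyme lysis on identical columns. Free Tat and the other carriers tested do not reveal this. Since the cause is unknown, its extension to morpholinos is only a suspicion, which the fallback should test.

1. Treat fresh cultures with each intact conjugate and divide them, along with an untreated control.
2. Process one portion with hot formamide.
3. Hold the other in RNAprotect for 10 minutes and pellet. Incubate in TE with 0.5 mg/mL lysozyme for 5 minutes at room temperature, then add 3.5 volumes of RLT and ethanol to 60%.
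4. Use miRNeasy columns for both, and run 80 ng per lane on a 6% polyacrylamide, 7 M urea gel.
5. If the displacement disappears with lysozyme, prepare all RT-qPCR samples that way.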